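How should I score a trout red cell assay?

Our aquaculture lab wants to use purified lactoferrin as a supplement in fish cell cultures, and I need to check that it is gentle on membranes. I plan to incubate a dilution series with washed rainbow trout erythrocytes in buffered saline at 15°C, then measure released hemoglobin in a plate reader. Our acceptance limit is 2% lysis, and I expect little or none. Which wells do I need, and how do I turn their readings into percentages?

Most people would set saline to 0%, set detergent to 100% and place the samples between them. That can miss a weak effect. Washed red cells may lyse in protein-free buffer, while added protein can stabilize them, probably by coating the plastic and protecting membranes. If lactoferrin does this, you would subtract more background than its wells contain. A gap of just a few percent of full lysis could reverse your decision.

Use an inert protein to define zero instead.

1. Dissolve bovine serum albumin (BSA) in exactly the buffer your lactoferrin is in, and prepare an equimolar partner for every dilution. These two proteins are fairly close in size. For very different sizes, you would match by mass as well.
2. Incubate lactoferrin, BSA, saline-only and detergent wells together, using one cell suspension.
3. Pellet the cells and read supernatant absorbance, A, both in a sample taken at the start and after incubation.
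4. At each dilution, calculate percent lysis as 100 × (A_lactoferrin − A_BSA) / (A_detergent − A_BSA). Compare this with your limit.
5. List saline separately. If it exceeds BSA, it is unsuitable as zero. Lactoferrin reading below saline also suggests protection, while equality with saline does not establish harmlessness.
6. If BSA wells rise well beyond their starting value, try fresher blood, a shorter incubation or a BSA titration. Should you add carrier BSA throughout, also test without it, because albumin binds and inhibits some lytic agents.
7. Confirm any small positive with a dose response and another inert protein. Lactoferrin could simply be a poorer stabilizer than albumin.

This advice rests on practical observation and known albumin effects, and the size of the effect in trout cells at 15°C is uncertain. Your own saline and BSA wells will show it. If they agree, either baseline will do.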